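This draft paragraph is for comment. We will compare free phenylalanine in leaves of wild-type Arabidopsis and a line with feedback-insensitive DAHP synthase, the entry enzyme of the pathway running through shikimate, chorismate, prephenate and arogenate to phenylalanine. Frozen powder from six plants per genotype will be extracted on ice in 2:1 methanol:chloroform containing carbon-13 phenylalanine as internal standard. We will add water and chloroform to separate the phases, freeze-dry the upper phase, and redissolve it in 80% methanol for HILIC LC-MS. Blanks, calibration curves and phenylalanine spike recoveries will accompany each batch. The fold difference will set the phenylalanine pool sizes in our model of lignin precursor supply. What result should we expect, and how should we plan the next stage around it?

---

The natural expectation is more phenylalanine in the mutant, because releasing feedback at the entry enzyme sends more carbon into the pathway. The measured value will very probably rise. Whether it can serve as a pool size depends on the extraction neither losing nor creating phenylalanine.

Losses and ion suppression are covered by the labelled standard, carryover by the blanks, and detector saturation by the calibration curves. Protein breakdown should be slight in cold methanol and chloroform. Creation from a precursor remains, and routine extraction can ignore it only while precursors are scarce relative to the product, as expected in ordinary leaves.

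This line may break that condition. From known plant biochemistry, arogenate dehydratase is itself inhibited by phenylalanine, so opening the entry step could cause prephenate and arogenate to accumulate behind a second control point. Both are also known to be acid-labile. Prephenate gives phenylpyruvate, which would not be counted, but arogenate loses carbon dioxide and water to give phenylalanine itself.

No acid is added during extraction, and the ice helps. However, the solvent is unbuffered, leaf vacuoles release acid, and arogenate would enter the upper phase, where freeze-drying concentrates those acids. Some conversion is therefore plausible. The resulting phenylalanine would be indistinguishable from the native compound, and spike recoveries could be perfect. Since the mutant would supply more arogenate, the error would inflate the fold difference instead of cancelling. Its size is uncertain, and a real increase could well lie underneath.

The next stage should therefore begin with split portions of powder from both genotypes. One follows the draft, while the other stays mildly alkaline through extraction, drying and redissolution, with arogenate chromatographically separated from phenylalanine. Acidifying an aliquot of that alkaline extract will reveal how much convertible precursor it holds. Agreement between the two extractions would clear the original method, whereas a lower alkaline value that rises with acid would indicate conversion.

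Expect an apparent increase that may overstate the true one, and set the model's pools from the alkaline measurement if the methods disagree.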